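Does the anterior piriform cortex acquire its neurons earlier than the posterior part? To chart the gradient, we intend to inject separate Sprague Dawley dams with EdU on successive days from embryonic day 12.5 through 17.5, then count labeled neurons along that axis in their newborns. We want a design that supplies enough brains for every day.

Each day's available brains equal dams multiplied by pups per litter. The second factor depends on dose: it falls above 25 mg/kg of EdU, but changes little at 10 or 25. Borrowing BrdU's 50 mg/kg therefore makes colony averages overpredict the supply.

Each brain's count depends in turn on both EdU incorporation and detection. Detection happens after birth and costs no pups, so improve it first when labeling is faint. Since 25 mg/kg already distinguishes populations by injection day, give that once, and calculate dams as brains needed divided by usual litter size.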